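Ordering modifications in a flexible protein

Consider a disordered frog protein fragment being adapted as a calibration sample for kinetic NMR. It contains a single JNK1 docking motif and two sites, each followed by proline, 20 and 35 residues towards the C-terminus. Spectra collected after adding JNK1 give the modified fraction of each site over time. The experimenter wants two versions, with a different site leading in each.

Although tethering suggests that the nearer site should win, distance has little influence about 13 to 43 residues downstream. JNK1 instead favours serine over threonine, and flanking residues can override that preference. Match the flanks, use serine for the early site and threonine for the late one, then exchange only these acceptors for the second version. Keep both downstream, since upstream sites are strongly suppressed. Evidence is limited and differs between laboratories, so confirm reversal by fitting p(t) = 1 − exp(−kt) to each site in both versions.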